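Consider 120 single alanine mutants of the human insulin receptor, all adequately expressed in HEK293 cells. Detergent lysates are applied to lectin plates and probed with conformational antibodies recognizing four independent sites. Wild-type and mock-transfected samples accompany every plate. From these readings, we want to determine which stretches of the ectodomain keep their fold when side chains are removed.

An antibody signal reflects both the protein's fold and the way the assay presents it. Calculating 100 × (mutant − mock)/(wild type − mock) removes background and scale, but any mutant-specific effect of solubilization or capture remains. High binding could thus mean either tolerance or favorable presentation. To separate them, we must change the presentation, so we stain fixed, permeabilized cells for flow cytometry. We hold the misfolding criterion constant, with all antibodies below 50%. Hidden defects can lie only among ELISA passes, so those must be retested. Tolerance is supported where binding survives both formats.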